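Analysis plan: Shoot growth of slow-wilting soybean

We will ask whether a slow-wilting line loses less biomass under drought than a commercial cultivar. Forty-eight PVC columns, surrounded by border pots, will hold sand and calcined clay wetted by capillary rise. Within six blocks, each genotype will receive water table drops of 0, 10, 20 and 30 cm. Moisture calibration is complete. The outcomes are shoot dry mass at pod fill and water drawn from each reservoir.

Every drought estimate depends on healthy controls, so two conditions must be met before sowing.

First, all columns and border pots will contain open-bottomed polyethylene liners. Our aboveground outcomes do not excuse us from this, because unlined PVC can restrict both shoot growth and rooting depth in well-watered soybean. Blocking cannot remove a problem shared by every column. Support comes from a single system, with no established cause or size, so we will apply no numerical correction for missing liners. Dispensing with them would require a replicated comparison of shoots and rooting depth with and without liners.

Second, our clay product must have supported healthy soybean to maturity. Moisture calibration cannot reveal whether it causes necrosis or premature death.

We will then model log shoot mass on block, genotype, drop and the genotype-by-drop interaction, which addresses our question. Water use will equal reservoir decline times reservoir cross-sectional area, excluding four days after adjustments. Before interpreting either outcome, we will open several controls. Shallow roots will prompt checks of liners and clay, followed by surface moisture.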